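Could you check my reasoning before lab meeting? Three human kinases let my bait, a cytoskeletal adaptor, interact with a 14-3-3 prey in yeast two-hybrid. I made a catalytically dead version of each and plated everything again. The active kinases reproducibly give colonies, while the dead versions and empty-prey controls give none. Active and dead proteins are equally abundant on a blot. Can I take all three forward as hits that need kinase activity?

Most people would first sort these hits by whether the dead mutant supports growth, and here that works. It misleads when a dead kinase still gives colonies, because a kinase that holds bait and prey together can switch on the reporter and hide its additional effect through phosphorylation. Your dead proteins are expressed and give no colonies, so no such bridge is masking anything.

Record all three as requiring activity in yeast. Then continue with the normal confirmation, comparing bait phosphorylation and prey binding using mammalian cells given active kinase, dead kinase or empty vector.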